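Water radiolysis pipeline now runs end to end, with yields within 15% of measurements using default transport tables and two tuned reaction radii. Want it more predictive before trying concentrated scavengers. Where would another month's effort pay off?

I'd spend the month on the initial spatial distribution, especially electron thermalisation distances and dissociation branching, constrained by time-dependent yields. Your two tuned radii may be compensating for errors there, and concentrated scavengers will expose that by sampling early times.

Use the first week to reset the radii from measured rate constants, allowing for partial diffusion control and Coulomb interactions. Check charge and redox balance, then vary each uncertain input by about 20% to see which matter.

Also see whether your elastic tables below 100 eV come from amorphous ice, which can scatter too weakly and send electrons too far. Results differ between labs, so check your distances against photoinjection data below 2.5 eV and the radiolysis value of about 7 to 8 nm RMS for secondary electrons. If they run long, try liquid-derived elastic cross sections with matching angular distributions, since rescaling is unlikely to fix every energy.

Give the next two weeks to fitting only the two or three most influential initial parameters. For fast electrons, aim for roughly 4.1 hydrated electrons and 4.8 hydroxyl radicals per 100 eV at 10 to 20 ps, each falling to about 2.5 to 2.7 by 1 µs. Hydrogen and peroxide should finish near 0.45 and 0.7.

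Keep the last week for data you haven't fitted, such as a dilute scavenger series or another LET, with all parameters frozen. I'd revisit the other transport tables only if the LET trend fails. If early yields match but the decay doesn't, check diffusion coefficients and time-step convergence.

Above roughly 0.1 M, you will also need time-dependent scavenging rates and, for solutes such as nitrate, capture of electrons before hydration. Ionic strength corrections matter sooner. Add those before judging the model against concentrated solutions.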